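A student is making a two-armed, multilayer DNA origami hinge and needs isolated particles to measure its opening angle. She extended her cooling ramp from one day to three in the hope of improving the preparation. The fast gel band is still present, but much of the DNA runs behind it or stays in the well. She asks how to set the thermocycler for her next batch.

Anneal only where the hinge folds, then cool quickly. Folding may take just 1–4 hours, sometimes above 60 °C, and further warmth appears mainly to join finished particles together.

Scattering reveals that window because it grows with particle mass. Free staples contribute little, while each scaffold roughly doubles its mass on folding. A rise therefore marks folding, and its plateau gives the dwell.

Put the usual mixture in a temperature-controlled fluorometer, with excitation and detection both at 350 nm. Denature at 65–67 °C, then cool by 1 °C every 30 minutes while recording. Faster cooling makes the window look too low. Keep the steps with large rises, allowing 10–30 minutes for quick plateaus and about an hour for continuing climbs. Program 15 minutes at 67 °C, those steps, and a rapid drop to 4 °C.

Aggregates scatter too, and the evidence covers few designs, so check a gel and image the extracted monomers. If hinges are unfinished, revisit the window and dwells. If multimers dominate, cut warm time below the window.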